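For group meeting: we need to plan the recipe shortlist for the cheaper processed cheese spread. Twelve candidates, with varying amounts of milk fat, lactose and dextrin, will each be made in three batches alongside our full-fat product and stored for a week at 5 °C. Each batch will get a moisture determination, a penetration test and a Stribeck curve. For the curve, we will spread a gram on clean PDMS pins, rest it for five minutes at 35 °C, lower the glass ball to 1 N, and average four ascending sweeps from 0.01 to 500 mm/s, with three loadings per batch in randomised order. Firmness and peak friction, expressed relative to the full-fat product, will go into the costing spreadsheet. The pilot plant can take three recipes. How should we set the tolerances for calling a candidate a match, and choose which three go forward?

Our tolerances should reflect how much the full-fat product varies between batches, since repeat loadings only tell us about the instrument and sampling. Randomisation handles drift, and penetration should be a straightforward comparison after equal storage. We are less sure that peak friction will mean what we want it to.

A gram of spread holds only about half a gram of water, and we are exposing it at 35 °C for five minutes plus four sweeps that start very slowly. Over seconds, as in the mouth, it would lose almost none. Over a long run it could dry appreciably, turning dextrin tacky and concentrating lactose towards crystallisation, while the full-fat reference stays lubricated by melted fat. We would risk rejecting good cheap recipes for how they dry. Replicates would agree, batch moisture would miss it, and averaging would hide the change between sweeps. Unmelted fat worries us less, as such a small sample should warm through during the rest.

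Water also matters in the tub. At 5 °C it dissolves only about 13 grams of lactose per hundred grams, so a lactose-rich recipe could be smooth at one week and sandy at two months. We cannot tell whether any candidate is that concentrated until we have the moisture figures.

Before choosing a check, we should ask whether the measurement itself changes the sample, even if no water escapes. The spread is an emulsion, and sliding could merge its droplets into a fat film that lowers friction on later sweeps. That is only a possibility, but it would probably vary with recipe, so averaging could create false matches, and a check for rising friction would miss it. The first sweep is closest to the intact product whichever way the drift runs.

We will therefore take peak friction from the first sweep of each fresh loading and plot later sweeps separately. We will also use a humidified cover and exclude recipes whose total lactose exceeds its cold solubility. A match will mean that mean firmness and first-sweep peak friction both lie within two between-batch standard deviations of the reference, a provisional band given only three batches. The three cheapest matches go to the pilot plant, with any spare places filled by the nearest misses, labelled as such.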